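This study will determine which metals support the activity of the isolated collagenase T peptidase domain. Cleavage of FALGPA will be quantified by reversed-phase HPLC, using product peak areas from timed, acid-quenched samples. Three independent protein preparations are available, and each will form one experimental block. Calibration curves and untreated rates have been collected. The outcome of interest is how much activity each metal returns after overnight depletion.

Depletion will use 10 mM EDTA overnight at 4 °C. Phenanthroline, the obvious choice for zinc, is unsuitable because it removes about half the activity beyond rescue by zinc, calcium or both. That loss lies in the protein, so changing the detector cannot avoid it.

Stripped and mock samples will be desalted into 250 mM Tricine, 400 mM NaCl, pH 8.2. Each will receive no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C, before triplicate assays in matching buffers at 25 °C.

Initial rates will be fitted to v = Vmax[S]/(Km + [S]). Within each block, Vmax will be divided by that of mock given both metals.

The primary contrast is stripped enzyme with both metals against stripped enzyme with none. We anticipate a roughly fourfold difference and little response to single metals. Product peaks after depletion are expected and will not justify exclusion. A reaction containing 1 mM EDTA will supply the lowest baseline.

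Because findings differ between laboratories, a pilot will first check recovery from both chelators.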